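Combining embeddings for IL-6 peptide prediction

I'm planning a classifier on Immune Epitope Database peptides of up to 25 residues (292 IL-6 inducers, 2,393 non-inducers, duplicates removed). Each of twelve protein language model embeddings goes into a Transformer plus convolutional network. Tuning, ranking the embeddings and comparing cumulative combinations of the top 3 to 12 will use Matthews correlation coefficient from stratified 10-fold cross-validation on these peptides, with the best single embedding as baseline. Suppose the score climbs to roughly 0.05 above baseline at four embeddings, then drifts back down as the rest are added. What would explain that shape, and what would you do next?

Each embedding you add brings both information and extra input dimensions. Models trained on different sequences and objectives make partly different errors, so the first few can complement one another. Later additions are weaker by your own ranking and increasingly redundant, while you still have only 292 positives from which to fit the extra weights.

Your folds also do two jobs, choosing the winner and scoring it. With about 29 positives per fold, I'd put the uncertainty in mean MCC at roughly 0.02–0.03, so selection could flatter the peak. To erase the gain, though, it would have to favour the combination by 0.05 more than the baseline. That baseline is itself the tuned best of twelve, and your ten combinations are nested and strongly correlated. The extra optimism is more likely to be roughly 0.01–0.02, given equal tuning effort.

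Duplicate removal deserves a look because it leaves overlapping peptides and near-identical variants, which stratification scatters across folds. That could raise absolute scores appreciably, but single and combined models share the benefit, so it is less likely to create the whole curve. Padding can also reveal peptide length, which may correlate with the label through the source assays. Every embedding already has access to length, however, so that does not explain a peak at four.

I'd read the shape as a modest real gain from complementary embeddings, followed by redundancy and overfitting. Take the top four forward, without assuming that four is meaningfully better than three or five. Freeze the architecture and decision threshold, then compare them once against the best single embedding on untouched peptides. If you have none, repeat the tuning and ranking inside nested cross-validation, grouping outer folds by sequence similarity or source antigen. Expect lower absolute scores and an advantage that persists, probably at somewhat less than 0.05.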